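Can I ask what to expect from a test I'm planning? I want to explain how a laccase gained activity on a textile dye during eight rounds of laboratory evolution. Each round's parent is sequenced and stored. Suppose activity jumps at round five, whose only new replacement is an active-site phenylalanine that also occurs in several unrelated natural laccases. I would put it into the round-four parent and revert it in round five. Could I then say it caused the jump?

Yes, provided matched assays confirm the difference. Expect the forward mutant to gain the activity and the revertant to lose it, since each recreates the neighboring parent. Timing becomes doubtful when ancestors are inferred: in flowering-plant salicylic acid methyltransferases, a recurrent substitution reproduces a shift yet leaves its branch when more homologs are added. Your sequenced, stored parents record when phenylalanine arrived, whatever natural laccases carry. Compare both mutants with both parents at equal enzyme concentrations, and if activity follows the residue, report it as the cause of the round-five jump.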